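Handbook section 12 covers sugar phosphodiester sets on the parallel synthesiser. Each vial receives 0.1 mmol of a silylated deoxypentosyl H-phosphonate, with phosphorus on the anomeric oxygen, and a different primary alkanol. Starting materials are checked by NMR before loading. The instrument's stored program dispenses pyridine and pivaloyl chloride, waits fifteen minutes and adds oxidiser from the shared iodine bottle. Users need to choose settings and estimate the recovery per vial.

1. Flush the lines and replace pyridine with dry 2,6-lutidine. Pyridine can displace activated phosphorus from these sugars, diverting much of each vial into an N-glycosyl pyridinium salt. Lutidine is too hindered to attack readily.
2. Replace the shared oxidiser with iodine in 50:1 lutidine/water. Standard oxidisers contain pyridine, and displacement could also happen during oxidation.
3. Load salt that has been co-evaporated with toluene and vacuum-dried overnight, since water consumes activator.
4. Dispense 1–2.4 mL of lutidine and 4–5 equivalents of alkanol. Mix for ten minutes, then add 4.5 equivalents of pivaloyl chloride dropwise at room temperature.
5. Extend the wait to about 22 hours, because coupling is slower in lutidine. Let ³¹P NMR samples decide the endpoint.
6. Oxidise for an hour at 0 °C with 1.5 equivalents of iodine in 1 mL. Quench with thiosulfate in triethylammonium bicarbonate, extract with chloroform and chromatograph with 1% triethylamine in the eluent.
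7. Budget for roughly 40 µmol per vial. Run one vial first, because transfer between sugars is untested.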